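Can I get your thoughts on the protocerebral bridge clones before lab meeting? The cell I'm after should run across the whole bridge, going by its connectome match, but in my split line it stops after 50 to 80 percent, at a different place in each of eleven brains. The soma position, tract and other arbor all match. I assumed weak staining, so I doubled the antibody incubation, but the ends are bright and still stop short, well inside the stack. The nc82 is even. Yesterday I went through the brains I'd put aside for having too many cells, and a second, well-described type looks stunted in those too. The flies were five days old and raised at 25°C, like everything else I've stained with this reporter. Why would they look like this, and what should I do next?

My best bet is that the arbors really are short, and that the split line itself is responsible. Bright ends, even nc82 and room in the stack argue against staining or imaging, while variable endpoints and a second stunted type argue against a new subtype. All eleven brains share the driver, so more of them won't establish the normal shape. I'd consider these causes, in order:

1. The driver or its genetic background is truncating the cells. An occasional split line appears to do this, though the mechanism is uncertain. Activation domain toxicity is one possibility, and insertions can disrupt genes. Change driver, or try keeping insertions heterozygous and outcrossing. If these are MARCM clones, suspect a mutation on the FRT arm.
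2. The reporter is harming the cells. Strong expression of a membrane protein can distort arbors, and a reporter that is fine with other drivers can be too much with a strong split. Use a weaker or single-copy reporter, or rear at 18°C.
3. The cell is complete but the label isn't reaching its ends. This is less likely with abrupt, bright tips, and an independent cytoplasmic label would reveal the missing stretch.

Before lab meeting, measure arbor width as a fraction of bridge width for both types, and compare known types in your rejected brains with their reconstructions and your older stacks with this reporter. Several types shortened only in this line implicate the line, while stunting across drivers points to the reporter stock. Also inspect the tips for swellings or trailing fragments, which suggest degeneration, and check that the bridge has its normal shape in nc82.

Then set up three crosses in parallel: your reporter with an independent driver for this cell, ideally sharing neither hemidriver, your split with a different reporter, and the original combination. Identify the cell by its soma, tract and other arbor. Keep labelling sparse so neighbours can't hide the ends, and score glomeruli spanned, blind, in about ten brains each. If the defect follows one stock, replace it. If it needs both, lower the expression.

Dissect the original combination at one, five and about fourteen days, since progressive shortening suggests degeneration and shortness from the start suggests failed growth. If it remains unclear, use an independent LexA line or a dye fill. For now, keep the connectome match and its full extent, report the short arbors as seen in one line only, and leave these cells out of your normal morphology measurements.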